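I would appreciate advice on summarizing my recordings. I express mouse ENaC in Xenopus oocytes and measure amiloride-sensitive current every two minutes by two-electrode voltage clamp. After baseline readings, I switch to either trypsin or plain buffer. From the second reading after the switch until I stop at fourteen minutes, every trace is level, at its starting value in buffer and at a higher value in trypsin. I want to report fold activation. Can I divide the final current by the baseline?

Traces like yours arise when trypsin activates surface channels that then stay active against a stable background. Plateau readings become misleading in native tubules, where the response declines after peaking at about 3–5 minutes and collecting duct currents rise by themselves. That calls for a fixed early reading with mock subtraction.

Your treated currents hold steady and your buffer currents stay at baseline, so neither cause is present. Go ahead and divide each oocyte's plateau amiloride-sensitive current by its baseline. Report those ratios alongside the absolute currents and buffer controls.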